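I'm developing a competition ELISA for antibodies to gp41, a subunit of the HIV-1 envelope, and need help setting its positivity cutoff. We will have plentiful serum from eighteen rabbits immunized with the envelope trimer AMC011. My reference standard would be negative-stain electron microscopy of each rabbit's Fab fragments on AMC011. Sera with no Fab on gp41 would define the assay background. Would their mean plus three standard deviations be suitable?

The choice of negative sera matters more than the multiplier. Among rabbits immunized with AMC011, imaging on that trimer leaves some gp41 responses unseen, and the related AMC009 trimer brings them out. If those sera compete in your ELISA, they will inflate the cutoff, or look like false positives when the assay is actually right.

I would proceed as follows.

1. Set aside 2 mg of Fab from each of the eighteen rabbits. Incubate half overnight with 15 µg of AMC011 and half with 15 µg of AMC009.
2. Purify each mixture by size exclusion and image it separately. Both are necessary, because some gp41 responses appear only on AMC011.
3. Accept a serum as a reference positive when either trimer shows a Fab at the gp41 site your assay measures.
4. Record the others as "not detected with these probes." The two maps give a minimum and cannot certify that a serum is negative.

Then calculate your cutoff from preimmune or adjuvant-only sera, and assess sensitivity against the positives from the combined maps.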